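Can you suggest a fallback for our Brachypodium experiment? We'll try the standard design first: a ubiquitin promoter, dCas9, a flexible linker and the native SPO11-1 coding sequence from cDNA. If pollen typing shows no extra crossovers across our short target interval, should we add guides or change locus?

Both moves would carry the same intronless gene into the next attempt. When a gene relies on splicing for its abundance or range of products, that form may be inactive wherever you send it.

Your SPO11-1 could be such a case, leaving you to discard one good target after another. In rice, the cDNA fusion can fail where the genomic fusion restores mutant fertility, though nobody has established why. Evidence from other labs is mixed, so treat this as a possibility to test in Brachypodium.

Try restoring the introns next. Compare genomic, cDNA and dCas9-only constructs in homozygous spo11-1 mutants, and advance only a fusion that rescues seed set and remains whole in anthers. Then revisit your original interval, running mixed parental pollen beside the hybrids. Its artefactual recombinants may be as plentiful as real crossovers, so calculate stimulation as (test − background)/(control − background).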